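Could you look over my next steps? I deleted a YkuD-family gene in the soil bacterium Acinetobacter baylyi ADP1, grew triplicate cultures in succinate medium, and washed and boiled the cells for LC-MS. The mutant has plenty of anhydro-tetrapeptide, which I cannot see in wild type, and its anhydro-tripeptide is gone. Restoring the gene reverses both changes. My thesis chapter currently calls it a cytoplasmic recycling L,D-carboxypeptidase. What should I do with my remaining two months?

Spend them testing whether it is actually a periplasmic L,D-transpeptidase. The complete loss of tripeptide makes me suspicious, because a carboxypeptidase mutant can still receive tripeptide from its wall. Remove the transpeptidase that makes those stems, however, and turnover releases mainly tetrapeptide. Complementation would succeed either way, and boiling mixes periplasm with cytoplasm.

1. Today, reopen your runs and integrate UDP-MurNAc-tetrapeptide and UDP-MurNAc-pentapeptide. Without the recycling carboxypeptidase, Mpl ligates untrimmed peptide, so the tetrapeptide precursor should go from undetectable to prominent as the pentapeptide declines. If you see pentapeptide clearly but no tetrapeptide precursor, your current assignment is doubtful.

2. This week, prepare sacculi from both strains for muramidase digestion. Disappearance of 3-3 bridges, tripeptides and glycine-exchanged stems would indicate a transpeptidase, especially with dim side walls after fluorescent D-amino acid labeling. Carboxypeptidase loss predicts retained labeling and possibly more 3-3 bridges, but less cross-linking overall. Work out the total in mole percent as dimers + 2 × trimers + 3 × tetramers.

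3. Meanwhile, knock out ampG in each background to stop fragment import, then analyze cells and supernatants. A cytoplasmic enzyme is now cut off from these fragments, so its deletion should make no further difference to anhydro-tetrapeptide. Any UDP-tetrapeptide should lie below UDP-pentapeptide. A continuing anhydromuropeptide difference points upstream of import.

4. In the second month, combine signal-peptide prediction with a fluorescent fusion that stays full length and complements. Purify the protein and run it next to a known carboxypeptidase. Your present assignment requires it to turn disaccharide-tetrapeptide into tripeptide without cutting pentapeptide.

The evidence behind these predictions is narrow, so there are no numerical thresholds. Check your genome for other transpeptidases and periplasmic carboxypeptidases, and remember that step 1 assumes Mpl accepts tetrapeptides. Until the results arrive, have the chapter describe the shift in turnover products and leave reaction and location open.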